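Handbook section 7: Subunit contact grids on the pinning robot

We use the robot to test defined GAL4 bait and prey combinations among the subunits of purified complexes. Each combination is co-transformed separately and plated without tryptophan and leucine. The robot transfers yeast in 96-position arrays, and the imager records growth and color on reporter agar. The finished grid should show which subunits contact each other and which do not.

1. Give each combination a whole array of 96 separate colonies. Real partners may activate reporters in just 5–20% of co-transformants, so a few picks can easily miss them. Pinning one colony in quadruplicate still samples only one colony.
2. Never mix colonies in a source well, because mixtures disguise responders as marginal growth.
3. Prepare equally large arrays of both empty-vector controls, since rare positives need a background rate.
4. Pin lightly onto plasmid-selection agar to establish viability, and onto X-α-Gal agar also lacking histidine and adenine to detect activation.
5. Image all plates together after three to five days so counts are comparable. Record blue, growing spots over viable spots.
6. Compare with controls using Fisher's exact test, then transform afresh. A recurring excess counts even when most positions fail. Verify rare positives by pull-down.
7. Enter 0/96 as "not detected", because fractions up to about 3% remain plausible.

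Nobody knows how many pairs behave this way, so array a biochemically established pair from your complex first.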